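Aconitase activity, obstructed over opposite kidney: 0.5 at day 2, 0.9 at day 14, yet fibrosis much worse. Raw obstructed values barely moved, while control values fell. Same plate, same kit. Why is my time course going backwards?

Your denominator is moving, so 0.9 doesn't mean the obstructed kidney recovered. Both kidneys may now be affected. I'd consider these causes in order.

1. The opposite kidney isn't a normal control. It hypertrophies, takes on extra work and shares circulating injury signals, and by day 14 its mitochondria can be substantially impaired too. To see whether that holds for aconitase, compare both sides separately with time matched shams. If you have none, estimating the effect of obstruction needs a new cohort that includes them.
2. The day 14 samples lost activity before plating, because aconitase oxidizes readily. Low day 14 shams would suggest this. Prepare all groups together, cold, with citrate in the buffer.
3. The obstructed values are at the assay floor, hiding further decline. Check blanks and a dilution series.

Start by measuring citrate synthase and ACO2 protein in leftover material to distinguish fewer mitochondria from enzyme inactivation, and report absolute activities rather than the ratio.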